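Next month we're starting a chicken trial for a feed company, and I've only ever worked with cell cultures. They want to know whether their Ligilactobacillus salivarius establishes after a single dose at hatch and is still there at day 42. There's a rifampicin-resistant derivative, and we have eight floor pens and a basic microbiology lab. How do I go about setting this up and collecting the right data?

Run four dosed and four control pens, randomly assigned, with about 20 to 25 chicks each if space allows. The pen is your replicate, which is adequate for persistence but too few for growth claims. Arrange ethics approval and an experienced poultry technician now, and order feed without antibiotics or probiotics.

Beforehand, check that the derivative grows like its parent and stays resistant after about ten drug-free passages. Practice recovering it from spiked droppings on MRS agar with 100 µg/mL rifampicin, incubated anaerobically at 37°C for 48 hours. Plate unspiked droppings too, because native bacteria can grow through. Ask the company for a strain-specific PCR to confirm colonies, since chickens commonly carry L. salivarius.

At hatch, sample five spare chicks for background, then give each treated chick about 10⁸ CFU of washed fresh culture orally in 100 µL, with buffer alone for controls. Plate the inoculum to verify the dose. Spread to controls is your biggest risk, so use solid partitions, separate boots and equipment, and always visit controls first.

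Humanely kill two birds per pen on days 3, 7, 14 and 28, and five on day 42. Collect crop, ileal and cecal contents with clean instruments, weigh them, and plate tenfold dilutions the same day. Plating 100 µL of the first dilution detects about 100 CFU/g. Enrich negatives in rifampicin broth, confirm a few colonies per positive bird, and freeze isolates in glycerol. Record body weights, feed intake and deaths as well.

Culture litter weekly, because birds can keep picking the strain up from it. If the company wants evidence of persistence without that recycling, move a few birds to frequently cleaned wire floors at day 28.

Report the proportion positive and log CFU/g by pen and age. Agree on success in advance, for example confirmed recovery from 80% of dosed birds at day 42, with stable counts after day 14 and negative controls.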